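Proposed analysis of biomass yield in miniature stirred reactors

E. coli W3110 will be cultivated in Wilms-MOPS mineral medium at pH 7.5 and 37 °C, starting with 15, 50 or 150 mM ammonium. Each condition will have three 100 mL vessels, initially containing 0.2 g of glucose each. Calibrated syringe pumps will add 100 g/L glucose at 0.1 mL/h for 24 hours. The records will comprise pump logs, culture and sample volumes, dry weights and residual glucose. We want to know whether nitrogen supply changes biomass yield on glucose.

We will calculate glucose supply directly from the pump logs, using the same formula at every ammonium level.

Ammonium does complicate this calculation in standard 96-well FeedPlates, which release glucose from crystals embedded in silicone. With cell-free Wilms-MOPS at pH 7.5 and 37 °C, concentrations above roughly 20 mM cut their measurable delivery by about half. The “high release ++” silicone is almost unaffected in that medium, which is why each plate formulation needs its own calibration in the medium actually used. Our glucose will arrive by pump, as a known volume of a known solution, so the ordinary mass balance applies.

1. We will multiply the logged feed volume by the feed concentration. A full run adds 2.4 mL at 100 g/L, or 0.24 g of glucose.

2. We will add the starting 0.2 g, giving a total supply of 0.44 g per vessel. No term for an initial release burst is needed.

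3. We will obtain glucose consumed by subtracting the mass left at harvest and the mass withdrawn in samples. Each mass is the measured concentration multiplied by the relevant volume.

4. We will obtain biomass formed by taking the final dry mass, adding the dry mass withdrawn in samples and subtracting the inoculum. Working in masses accounts for dilution by the feed.

5. We will divide biomass formed by glucose consumed for each vessel, giving a yield in grams per gram.

6. We will report all individual yields and the mean for each ammonium level, treating the vessel as the replicate.

The three conditions will then be compared by one-way analysis of variance, using these yields as calculated.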